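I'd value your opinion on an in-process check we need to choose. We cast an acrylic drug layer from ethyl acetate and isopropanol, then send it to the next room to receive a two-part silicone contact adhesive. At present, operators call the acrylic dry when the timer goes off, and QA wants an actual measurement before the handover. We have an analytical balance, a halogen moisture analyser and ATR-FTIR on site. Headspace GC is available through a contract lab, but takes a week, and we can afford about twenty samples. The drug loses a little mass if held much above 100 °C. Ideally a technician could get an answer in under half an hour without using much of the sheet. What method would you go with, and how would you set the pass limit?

I'd use loss on drying at about 80 °C, weighed on the analytical balance and calibrated against headspace GC. The halogen analyser can supply the heat, but its balance is probably too coarse. ATR-FTIR sees only the surface, and acrylic bands overlap ethyl acetate.

1. Punch enough for about 200 mg of adhesive, so 0.1% loss is 0.2 mg. Weigh immediately, heat for 15 minutes, cool for five in a desiccator and reweigh, controlling static.
2. Confirm that the loss plateaus, and run bare liner and thoroughly dried drug film as blanks.
3. Spend about twelve GC samples on sheets ranging from underdried to fully dry. Seal them immediately in headspace vials and test adjacent pieces yourself.
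4. Coat uncured silicone directly onto those sheets and heat-cure it there, as separately cured silicone can detach even from dry acrylic. Check cure and anchorage by peeling from a test surface and looking for smearing or transfer, since residual solvent can interfere. Use your lowest production coat weight, because thin layers (roughly 10 mg/cm² or less) may also cure poorly.
5. Use the remaining eight samples to confirm the limit on independent batches.

Take the lower of your solvent specification and the level the silicone tolerates. Under 1% is a starting point for cure, but tolerance depends on your materials, so rely on step 4. Both solvents are ICH Class 3, for which 0.5% is the usual default. Set the pass limit where the calibration's upper 95% prediction bound reaches the lower level, and redry and retest any failures.

If moisture or weighing noise swamps the signal, try a larger sample. Failing that, use GC to validate a drying window and record film temperature and time.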